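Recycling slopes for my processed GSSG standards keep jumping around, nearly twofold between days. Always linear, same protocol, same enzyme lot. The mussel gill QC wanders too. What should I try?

My best bet is variable carryover of whatever you use to mask GSH. Residual NEM strongly inhibits glutathione reductase, and 2-vinylpyridine also slows the reaction, so curves stay linear while their slopes change.

On one plate, compare plain GSSG standards, several independently processed sets, and processed blanks spiked with GSSG just before reading. Slow spiked blanks mean inhibition, whereas normal ones alongside slow processed standards mean GSSG is being lost. Then work through these:

1. Control the masking reagent. For NEM, fix the solvent volume and mixing time, and add an extraction. For 2-vinylpyridine, use fresh, nearly colorless stock and consistent timing.
2. If you extract, dissolved dichloromethane, chloroform or ethyl acetate can also inhibit the enzyme when extract makes up much of the well. If a spiked blank extracted without NEM is slow, try three extractions with five volumes of 1-octanol, which barely dissolves in water, keeping the lower layer. A timed nitrogen stream may also clear a volatile solvent, but restore the volume and check that the rate recovers.
3. Check that the final wells are at pH 7.0 to 7.5. If they vary, use stronger buffer or less extract.
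4. If plain standards also wander between days, make fresh NADPH and enzyme dilutions, and hold the plate at 25 °C.

Should the problem persist, dilute the extracts further and read longer, or use standard additions. Since the QC wanders too, the daily curve may not be correcting the error, so repeat batches where it failed. Use single-use QC aliquots stored at −80 °C, with GSH already masked, to exclude oxidation during storage.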